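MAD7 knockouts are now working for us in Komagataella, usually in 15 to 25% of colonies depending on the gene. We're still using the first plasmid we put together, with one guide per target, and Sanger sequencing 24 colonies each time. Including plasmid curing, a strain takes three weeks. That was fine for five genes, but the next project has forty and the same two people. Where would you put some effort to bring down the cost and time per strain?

Put three or four weeks into improving that first plasmid, since every gain pays back forty times. At 60% editing, four colonies give a 97% chance of at least one edited clone. I'd work in this order.

1. Sequence in rounds now. Even at 20%, eight colonies contain a hit 83% of the time, so send more only when needed.

2. Try an extra 24 to 48 hours of selective outgrowth before isolating colonies, comparing 30 and 33 °C. Use ADE2 so you can score by colour.

3. Compare a few plasmids in the same assay, starting with the nuclear localisation signal. If yours is SV40 or nucleoplasmin, try replacing it with one C-terminal Komagataella Set7 signal, which can raise MAD7 editing severalfold. The best signal depends on the coding sequence, so keep your original as a control. Human codons are a safer choice than host codons, which can abolish editing. Then test guide cassette design and promoter strength. Give the winner a Golden Gate spacer site.

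4. Build two guides per gene. Expressing them together, a few hundred bases apart, can give deletions visible by colony PCR, leaving only two clones to sequence. Check the deletion frequency on a couple of genes first.

5. Start curing while sequencing is under way, then patch confirmed clones with and without antibiotic.

6. Run staggered batches of eight to twelve genes with frozen competent cells and deep-well plates.

About two weeks per batch is a reasonable goal. If editing stays low at your real targets, switch to an established Komagataella Cas9 plasmid, licensing permitting. Keep two independent clones per gene to check that phenotypes agree.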